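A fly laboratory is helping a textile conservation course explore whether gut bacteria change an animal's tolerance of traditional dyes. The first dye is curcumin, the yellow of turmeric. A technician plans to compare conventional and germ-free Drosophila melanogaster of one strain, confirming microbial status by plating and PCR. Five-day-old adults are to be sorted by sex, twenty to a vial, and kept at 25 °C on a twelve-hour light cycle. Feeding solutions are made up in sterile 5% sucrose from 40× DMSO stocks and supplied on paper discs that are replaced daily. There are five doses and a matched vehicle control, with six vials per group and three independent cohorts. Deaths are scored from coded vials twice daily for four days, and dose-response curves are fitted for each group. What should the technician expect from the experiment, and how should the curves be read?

Curcumin is unlikely to kill many adult flies in four days. It has low acute toxicity, is poorly absorbed and barely dissolves in water. As concentrated stocks enter sucrose solution, much of it will probably precipitate and lodge in the paper, so five nominal doses may deliver similar dissolved amounts. Adding more would mostly make the discs yellower.

The solvent has no such limit. A 40× stock leaves 2.5% DMSO in the flies' only food and water, enough to risk stress and some deaths with continuous feeding, although the extent in this strain is uncertain. The matched vehicle reveals mortality without dye, but cannot separate solvent injury from the effects of a sugar-only diet. If germ-free and conventional flies withstand those conditions differently, their curves could sit apart and suggest a difference in dye tolerance where none exists.

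Lack of protein alone should kill few young adults this quickly, though it would matter increasingly if the test were lengthened to obtain more deaths. Daily disc changes limit drying and dye breakdown, while plating and PCR cover mistaken microbial status. Replication is ample, but cannot supply a dose response that is absent. The likeliest outcome is nearly flat curves at the vehicle's mortality, with any fitted LC50 being an unstable extrapolation.

Before rearing three cohorts, the technician should run one small four-day trial in both kinds of fly, comparing the top dose, vehicle and plain sucrose. The full series is worthwhile only if the dye clearly adds deaths while vehicle survival stays high, and a bacterial effect would then appear as a difference in how mortality rises with dose. Deaths shared by dye and vehicle, but absent on sucrose, point to DMSO. If nearly all survive, the course should be told that curcumin was not acutely lethal as supplied, leaving the influence of gut bacteria unresolved.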